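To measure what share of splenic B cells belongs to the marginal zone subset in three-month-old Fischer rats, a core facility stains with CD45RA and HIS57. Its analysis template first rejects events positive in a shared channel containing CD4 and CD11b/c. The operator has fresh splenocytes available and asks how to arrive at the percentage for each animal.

Restain with CD3 replacing CD4 in the rejection channel. Most marginal zone B cells in rats, though not in mice, bear CD4, and nearly half rival T cells in brightness.

With M marginal zone and F follicular cells, the true share is approximately M/(M + F). Rejecting CD4-positive events spares F but keeps only a fraction k of M, giving kM/(kM + F). Staining predicts that k could be one half or less, which running both panels can check. Omitting CD4 removes this bias, so report HIS57-bright cells as a percentage of CD45RA-positive cells from the new stain.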